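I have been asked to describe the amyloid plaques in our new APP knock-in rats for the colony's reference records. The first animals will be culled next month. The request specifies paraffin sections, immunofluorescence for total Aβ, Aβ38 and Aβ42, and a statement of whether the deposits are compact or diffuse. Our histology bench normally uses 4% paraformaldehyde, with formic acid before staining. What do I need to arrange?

First, I need Bouin's or Davidson's fluid, for one day's immersion straight after saline perfusion. In knock-in mice, paraformaldehyde followed by formic acid can make plaques look diffuse and leave Aβ38 smeared or undetectable, whereas these fixatives give solid plaques. That evidence is qualitative and comes from mice, so rats need a pilot. I will split a few brains, fix one half in Bouin's and the other in paraformaldehyde, and stain and image them identically. Aβ42 alone could hide the problem. Any diffuseness that changes with fixative cannot be recorded as a trait of these rats.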